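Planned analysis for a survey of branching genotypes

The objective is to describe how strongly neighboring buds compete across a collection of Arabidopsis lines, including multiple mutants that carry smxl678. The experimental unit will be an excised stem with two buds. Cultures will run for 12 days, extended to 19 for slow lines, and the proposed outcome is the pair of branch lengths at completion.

Final lengths alone will not suffice. In SIP1pin1smxl678, an initially dominant bud often stops and its partner grows afterward, lowering the standard index (longer length / summed length). How widely this extends across our collection remains to be determined.

Both buds will therefore be measured daily and plotted against each other, giving one time-ordered path per explant. Paths that track an axis before turning toward the diagonal will be classed as handovers. Lines lacking them will retain the final index. For lines showing them, paths will accompany the index, and low values will not be interpreted as weak competition.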